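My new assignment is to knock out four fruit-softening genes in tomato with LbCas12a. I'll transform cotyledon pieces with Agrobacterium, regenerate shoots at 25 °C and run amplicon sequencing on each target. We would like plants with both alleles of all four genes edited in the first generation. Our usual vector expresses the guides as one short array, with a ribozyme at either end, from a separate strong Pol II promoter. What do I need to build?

I can't assume our array is sufficient just because Cas12a can process it. In stable rice lines, that layout can edit poorly despite its own strong promoter, whereas a dedicated Pol II cassette with hammerhead and HDV ribozymes on every crRNA gives nearly complete biallelic editing at four sites.

That advantage is known for Agrobacterium-transformed japonica with callus at 32 °C, and it varies from lab to lab. It isn't established for tomato or our cooler room, so I need my own comparison.

I'll assemble four individually flanked crRNAs by Golden Gate under their own promoter, and put the very same spacers in our usual vector. Both will go into one batch of explants, with a goal of 30–60 independent lines each. From the reads, I'll calculate the proportion biallelic at all four genes.

If neither does well, I'll try the guides individually and check the nuclease and temperature. I'll switch to the larger cassette if it is clearly better in tomato, and stay with our vector if it holds its own.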